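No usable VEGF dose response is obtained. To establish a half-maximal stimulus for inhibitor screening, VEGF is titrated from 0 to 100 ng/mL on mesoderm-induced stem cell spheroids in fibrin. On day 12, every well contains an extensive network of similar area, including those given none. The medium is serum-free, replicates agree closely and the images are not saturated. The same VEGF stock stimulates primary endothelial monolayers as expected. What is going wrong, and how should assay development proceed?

Probably nothing is wrong, and there may be no half-maximal dose to find. These spheroids can form full networks without added VEGF, probably by making their own, and your monolayer result shows that the stock is active. Added VEGF and FGF-2 mainly favour early outward sprouting over assembly within the spheroid. Keep them in the screen, because a compound can abolish vessels in one medium and spare them in the other.

1. Screen in two media. Test every compound in basal medium and with 50 ng/mL VEGF plus 20 ng/mL FGF-2, on the same plate. Use vehicle and full inhibition to define each range, and accept hits from either.
2. Measure earlier too. Image on days two, four and six and score sprout length outside the core to confirm that the media differ for your line. On day 12, add branching, width, sheets and rounded cells, which area can miss.
3. Pilot the controls. Try 20 µM DAPT, which should disrupt vessels more in supplemented medium. To test VEGF dependence, treat basal wells with a neutralising antibody or, separately, axitinib at about 100 nM. Network loss implicates endogenous or residual VEGF, so wash out any induction VEGF before embedding. An ELISA on conditioned and fresh medium helps identify the source.

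Where a defined VEGF stimulus is required, switch to spheroids of purified endothelial cells, repeat the titration in threefold steps from 0.1 to 100 ng/mL and screen at the EC50 to EC80.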